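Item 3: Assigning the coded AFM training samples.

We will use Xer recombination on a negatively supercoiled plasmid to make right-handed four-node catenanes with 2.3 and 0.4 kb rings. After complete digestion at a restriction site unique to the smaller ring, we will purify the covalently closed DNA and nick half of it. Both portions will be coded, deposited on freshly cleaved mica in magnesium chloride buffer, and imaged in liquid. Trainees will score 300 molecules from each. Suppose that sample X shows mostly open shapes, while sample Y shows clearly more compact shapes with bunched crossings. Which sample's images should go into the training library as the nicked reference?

The images record the shapes of molecules lying on mica, while the label you want describes whether a strand is broken. To connect the two, first follow the DNA through the preparation. Cutting the 0.4 kb ring lets it slip off its partner, so the covalently closed material you purify is a simple 2.3 kb circle. The four catenane crossings are gone and cannot explain the bunching in either sample.

Next, ask whether that circle is still supercoiled. Xer holds the DNA ends while exchanging strands, so they cannot swivel freely. The reaction uses up about four negative supercoils, but a typical plasmid of this size starts with around fifteen, and most of the remainder stay in the larger ring. Cutting the smaller ring does not release them. Nicking the larger ring does, allowing it to relax into an open loop.

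Could the surface disguise this difference? Magnesium holds DNA on mica fairly gently, letting molecules rearrange as they settle. Some supercoiled circles can therefore look open, and some relaxed ones will cross themselves by chance. That can blur the distinction, but it gives no reason for nicked circles to become consistently more compact than closed ones in the same buffer. Accidental nicking of the closed portion, or incomplete nicking of the other, would likewise make the samples more alike without reversing them.

Finally, consider whether a few odd molecules could mislead you. With 300 scored from each coded sample and a clear overall difference, that is very unlikely. The bunched crossings in Y are what you would expect when a supercoiled circle winds around itself.

Put sample X's images into the library as the nicked reference. Its open shapes indicate relaxed 2.3 kb circles, while Y is the covalently closed, supercoiled portion. You can be confident in this assignment.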